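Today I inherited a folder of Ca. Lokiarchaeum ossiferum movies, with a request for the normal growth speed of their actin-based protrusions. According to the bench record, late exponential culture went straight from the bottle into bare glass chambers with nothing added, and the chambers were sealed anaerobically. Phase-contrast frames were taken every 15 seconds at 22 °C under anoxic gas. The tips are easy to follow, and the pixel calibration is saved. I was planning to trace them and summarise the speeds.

Before calling these speeds normal, I should consider whether the preparation slowed the cells. That would be a concern if someone had stained the actin. Original FastAct is the probe that labels this organism well, unlike FastAct_X or SiR-actin, and it reduces protrusion growth to something like half. Stained movies would therefore need an unstained counterpart to supply the native rate.

Here, nothing was added to the culture, so there is no probe effect to account for. The glass was bare as well, which rules out slowing by poly-L-lysine. Nobody has asked where the actin sits, so I have no reason to order a dye or repeat the recordings.

I will carry on as planned. I will register each movie on the cell body so that crawling does not count as extension, then draw a kymograph along each protrusion. For every growth phase, speed is the length gained divided by the time taken, with each frame interval equal to 0.25 minutes. I will report the uncorrected speeds, their spread, the numbers of cells and protrusions, and the imaging temperature.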